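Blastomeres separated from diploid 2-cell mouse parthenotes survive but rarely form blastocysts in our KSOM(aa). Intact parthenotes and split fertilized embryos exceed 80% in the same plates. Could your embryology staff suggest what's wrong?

Our best bet is the medium. KSOM(aa) can support intact parthenotes and split fertilized embryos yet fail split parthenotes, so your controls largely clear activation but not the medium.

First, try a single-step human IVF medium such as SAGE 1-Step (G-TL or Global are alternatives). The cause is unknown and may not apply to every KSOM(aa) preparation, so divide shared activation batches between old and new media, about 25 pairs each, keeping both controls. Culture each blastomere in 75 µl in a round-bottomed 96-well plate, without oil or medium changes, for 72 hours at 37°C and 6% CO₂. Count pairs giving two, one or no blastocysts.

If both media fail, make the handling gentler. Remove the zona with 0.5% pronase, or stop acid Tyrode's the moment it dissolves, then allow 30 minutes of recovery. Limit calcium-free medium to about five minutes and use a flame-polished pipette. Split within five hours of first cleavage, since parthenotes may be on a different schedule from your controls.

Next, consider isolation and delay. Culture the halves in microwells sharing a 20 µl drop, at 5% oxygen if available, and allow an extra 24 hours before scoring, because small blastocysts cavitate inconspicuously.

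To tell these apart, compare zona-free unsplit parthenotes, separated and reaggregated pairs, and single halves, about 20 of each. Failure in the first group implicates zona removal or zona-free culture, failure starting with the second implicates separation, and failure only in singles points to cell number. DAPI counts will show whether they stopped dividing or simply failed to cavitate.

If only singles keep failing across media, try younger eggs (about 14 hours after hCG) from an F1 strain such as B6D2F1, and consider that the difference may be biological.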